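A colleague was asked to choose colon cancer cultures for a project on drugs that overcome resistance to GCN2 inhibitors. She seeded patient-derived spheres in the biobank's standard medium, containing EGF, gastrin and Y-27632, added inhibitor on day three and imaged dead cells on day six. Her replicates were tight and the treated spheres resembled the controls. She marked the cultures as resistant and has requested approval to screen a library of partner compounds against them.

The screen should wait, because resistance has not been established. Y-27632 was present during dosing, and it can prevent the central cell death that GCN2 inhibition otherwise produces within three days. She could spend the library on cultures that the inhibitor would kill alone. Tight replicates offer no reassurance when every well shares the supplement.

This interference has little evidence behind it so far, and results across labs are mixed. She should check it in each candidate as follows.

1. Amend the records to say that no killing was seen with Y-27632 present and that sensitivity is unknown.
2. Grow compact spheres for roughly three days. Cross vehicle or inhibitor with continued Y-27632 or washout, noting the washout interval because the necessary time is unknown. Ordinary medium will do, as the interiors run short of nutrients naturally.
3. Verify that removal itself neither harms the spheres nor alters their size or packing.
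4. Apply live/dead stains at 72 hours. For interior and rim separately, compute integrated density − (object area × mean background), and compare with vehicle in the same medium. Killing that emerges only upon removal indicates masking. Confirm core apoptosis with cleaved PARP.
5. Determine TP53 status and run a responsive wild-type spheroid alongside. Cultures lacking functional TP53 may survive either way.
6. In remaining negatives, demonstrate blockade of starvation-induced ATF4. Glutamine deprivation is unsuitable as a killing control because labs disagree about the direction of the effect. If she explores it, she needs starved vehicle wells, attention to protection, and knockdown confirmation.
7. Record growth independently and check it by knockdown, since compounds vary and GCN2 can aid proliferation without ATF4.

Cultures that survive an active inhibitor after washout are reasonable screening candidates. Some combinations, including one with oxaliplatin, can kill despite Y-27632, so she should test its influence on each hit.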